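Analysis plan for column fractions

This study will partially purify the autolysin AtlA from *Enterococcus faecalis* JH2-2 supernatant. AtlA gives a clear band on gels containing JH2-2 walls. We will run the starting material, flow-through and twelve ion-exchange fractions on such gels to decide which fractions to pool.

The choice of substrate would need revisiting if we were looking for undiscovered enzymes. Parental-wall zymograms miss JH2-2 AtlE, for example, which can be seen on autoclaved cells of a poorly cross-linked mutant. Our only target is already readily visible on parental walls, so weakened cells are unnecessary.

All gels will be cast from one wall batch at one concentration. Each will carry equal volumes of the fractions, a size marker, starting supernatant as a positive control and column buffer as a negative control. Supernatant from an *atlA* deletion strain and its complemented derivative will confirm which bands belong to AtlA. Gels will be renatured together for the same length of time and imaged with the same settings.

We will score AtlA clearing as strong, weak or undetected. These scores will locate the enzyme, while a protein-stained companion gel will indicate purity. We will keep the usual parental walls and pool adjacent fractions that combine strong AtlA bands with the least contaminating protein.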